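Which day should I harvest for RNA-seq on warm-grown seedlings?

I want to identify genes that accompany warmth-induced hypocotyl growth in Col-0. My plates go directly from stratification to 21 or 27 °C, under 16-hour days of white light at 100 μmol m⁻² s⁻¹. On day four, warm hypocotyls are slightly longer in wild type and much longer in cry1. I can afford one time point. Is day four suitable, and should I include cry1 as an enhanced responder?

Most people sequence whatever their standard cabinet produces, but yours would give you wild-type seedlings whose growth response is largely masked by CRY1. Choose intensity, schedule and photoperiod as a set before paying for libraries.

I would keep your lamps and long days, grow all plates at 21 °C for four days, and then shift half to 27 °C. Four days later, warm hypocotyls should be three to four times the cool length. Choose your harvest within that warm period. If you need warmth from germination, dim to about 10, or try a week of 8-hour days, which can support a strong response even at 150.

Don't label cry1 an enhanced responder. Its percent increase falls below wild type's in both the dim and the transfer regimes, for unknown reasons, so any CRY1-dependent gene list belongs to the conditions used.

Support for that reversal is limited. First check both genotypes at several intensities, with at least 30 seedlings per group and three biological replicates, comparing mean lengths and 100 × (warm − cool)/cool.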